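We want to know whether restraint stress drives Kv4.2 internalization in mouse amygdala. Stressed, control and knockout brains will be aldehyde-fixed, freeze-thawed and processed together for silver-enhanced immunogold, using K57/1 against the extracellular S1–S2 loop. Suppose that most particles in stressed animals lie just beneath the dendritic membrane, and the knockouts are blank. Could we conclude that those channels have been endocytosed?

Most readers would first ask about nonspecific binding, which blank knockouts would answer. Your inference, though, treats a departure from an assumed starting position as movement. Whenever that starting position comes from the immunogen alone, an antibody's ordinary behavior in fixed tissue can pass for a biological event. A knockout can't expose this, because it shows that the protein is required without showing which site is bound.

You are assuming that surface channels would give gold outside the cell. Everything along the inner edge would then count as endocytosed, and you could report massive internalization where there was none.

So no, you couldn't. Despite its immunogen, K57/1 labels the cytoplasmic side in fixed rodent amygdala without any stress treatment. The finding is qualitative and unexplained, but expect it in your controls too. Establish their pattern first, scoring both sides of sharply cross-sectioned membranes, with a C-terminal antibody in parallel. Define a membrane-associated band from that distribution, including the inner rim, and apply it unchanged to both groups. A shift out of that band and onto identifiable endosomes would support internalization, whereas gold lining the inner surface would not.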